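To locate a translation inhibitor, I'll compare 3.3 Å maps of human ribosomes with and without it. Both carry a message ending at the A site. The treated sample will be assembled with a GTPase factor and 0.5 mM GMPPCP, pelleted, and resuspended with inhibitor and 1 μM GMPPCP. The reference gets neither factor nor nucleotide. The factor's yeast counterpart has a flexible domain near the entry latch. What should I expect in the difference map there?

Unequal resolution is the usual source of false peaks, but your maps will be matched. More telling is that both samples have an unfilled pocket, while only one meets a plentiful additive that could fit it. Particles can keep what they pick up early on, whatever their final buffer says.

Your latch has no RNA in it, and GMPPCP could use the same stacking and charge contacts. You may therefore get a compact positive peak that belongs to neither the inhibitor nor the factor, though nobody knows how often this happens.

A nucleotide supplied at 0.5 mM may still occupy a vacated RNA site after pelleting and a nominal 500-fold dilution. If the peak is isolated and nucleotide-sized, fit GMPPCP before trying the yeast domain. Then compare the inhibitor, other additives and ions, refining against one half-map and checking against the other. If GMPPCP fits best, report it as a probable preparation artifact and give its assembly concentration.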